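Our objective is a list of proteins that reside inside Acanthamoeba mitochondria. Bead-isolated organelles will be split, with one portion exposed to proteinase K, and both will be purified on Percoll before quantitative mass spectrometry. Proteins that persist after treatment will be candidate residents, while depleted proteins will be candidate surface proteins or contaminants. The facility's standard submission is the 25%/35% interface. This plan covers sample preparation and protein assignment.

Submitting the same interface from both tubes seems consistent, but it could compare mitochondria with leftovers. Digested mitochondria can sink intact to 35%/50%, probably because they shed buoyant membranes from other organelles. True residents would then look depleted at 25%/35% and be misclassified. We will therefore locate each sample's main band before calculating any ratios.

1. Mix stock Percoll equally with double-strength buffer to give 50% Percoll in 0.28 M sucrose. Dilute with isotonic buffer for the lighter steps. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.
2. Wash protease inhibitors out of the mitochondria and set aside the control.
3. Digest for 10 minutes at room temperature, using a dose titrated to cleave surface proteins while preserving intermembrane-space proteins.
4. Chill, bring PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Pellet at 12,000 g for 6 minutes and resuspend gently.
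5. Run both gradients at about 42,000 g for 60 minutes at 4 °C in swinging buckets.
6. Recover about 2 mL by side puncture, **expecting treated mitochondria at 35%/50% and controls at 25%/35%**. Retain each tube's other interface separately.
7. Add 12 mL of isotonic buffer to each fraction and pellet at 15,000 g for 10 minutes.
8. Compare mitochondrial and contaminant markers across all fractions. Examine both membranes by electron microscopy, and calculate purity as mitochondrial area divided by the area of all cellular material. Position alone demonstrates neither purity nor damage.
9. Submit the verified main bands. Calculate each protein's treated-to-control ratio, normalized to known matrix proteins. Ratios near one will support internal residence, while strong depletion will suggest surface exposure or contamination.

The expected shift rests on a single strain, and its mechanism has not been tested directly. If our markers place the mitochondria elsewhere, we will submit that fraction.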